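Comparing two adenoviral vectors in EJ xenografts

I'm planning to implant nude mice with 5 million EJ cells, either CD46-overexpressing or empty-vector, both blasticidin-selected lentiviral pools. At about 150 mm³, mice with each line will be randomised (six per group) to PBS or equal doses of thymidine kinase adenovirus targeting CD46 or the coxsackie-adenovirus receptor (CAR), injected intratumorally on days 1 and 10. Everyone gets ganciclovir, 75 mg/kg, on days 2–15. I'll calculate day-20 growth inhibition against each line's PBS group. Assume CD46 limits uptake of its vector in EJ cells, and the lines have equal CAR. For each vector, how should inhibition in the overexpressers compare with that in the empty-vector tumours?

If CD46 limits uptake, extra CD46 should let its vector transduce more cells, so more will express thymidine kinase, activate ganciclovir and die, along with their neighbours. The CAR vector meets the same amount of receptor in both lines.

CD46 overexpression could itself alter growth, but treatment starts at matched size and each line is scored against its own PBS group, which shares that growth rate. It would take a large change in proliferation to distort inhibition appreciably, and that would affect both vectors.

Expect the CD46 vector to give greater inhibition in overexpressers than in empty-vector tumours, and the CAR vector to give about the same inhibition in both.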